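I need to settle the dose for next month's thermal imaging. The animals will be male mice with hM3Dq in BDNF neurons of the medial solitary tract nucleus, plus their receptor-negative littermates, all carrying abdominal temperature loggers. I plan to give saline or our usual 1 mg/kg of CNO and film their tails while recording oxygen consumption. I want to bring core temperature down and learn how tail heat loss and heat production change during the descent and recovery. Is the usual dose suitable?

These are the neurons in which the dose can spoil a feeding experiment. Towards 1 mg/kg, activating them lowers energy expenditure and body temperature along with intake and respiratory exchange ratio. If I wanted to claim a specific effect on appetite or fuel use, I would have to work down to an effective dose that left expenditure and temperature alone.

But my question is about the cooling itself. At 0.03 mg/kg I would expect no detectable overall change in temperature or expenditure, which would leave me with no descent or recovery to film. A high dose produces the response I am trying to describe.

Nor do I need to know beforehand whether the mice enter a torpor-like state or first eat and move less and then cool. I need the temperature to fall in either case. The littermates already in the plan will show whether CNO contributes without the receptor.

I'll keep 1 mg/kg, give both groups the same injections, and record from baseline until the mice have rewarmed.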